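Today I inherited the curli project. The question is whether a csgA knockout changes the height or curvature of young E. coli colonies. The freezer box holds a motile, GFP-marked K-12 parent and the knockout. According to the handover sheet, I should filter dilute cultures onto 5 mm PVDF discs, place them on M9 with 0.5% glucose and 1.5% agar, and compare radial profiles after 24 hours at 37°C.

A quick run could tell me that curli make no difference when a real change in curvature is simply buried in scatter. It could also tempt me to blame csgA for a chance bulge. Both strains have working flagella, and hard agar will not stop them moving on the disc above it. I would be taking radial averages of colonies that have no consistent radial shape.

I will therefore delete fliC in the marked parent and remake the csgA knockout there. The proper comparison is ΔfliC against ΔfliC ΔcsgA. That should give me a symmetric, repeatable baseline with fimA and flu untouched, and removing those could introduce shape effects of its own.

Since I have no figure for the gain in precision, a pilot comes first. I will confirm single, well-spaced founders under the microscope and view the parent with and without fliC the next day. Once outlines are circular and profiles match across directions and cultures, I can compare slopes, heights and diameters. Any role of curli that requires flagella will be outside this assay's reach.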